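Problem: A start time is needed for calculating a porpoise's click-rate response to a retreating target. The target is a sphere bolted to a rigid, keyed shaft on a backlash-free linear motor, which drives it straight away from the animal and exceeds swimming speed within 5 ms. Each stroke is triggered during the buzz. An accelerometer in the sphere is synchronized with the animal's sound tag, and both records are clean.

The natural first choice is accelerometer onset, and here it is correct. That choice causes trouble when a sphere is pulled by a slack line. Tightening and rotation then register on the sensor while barely changing the echo, and can add about 100 ms to the latency. On such rigs, zero belongs at the apex of the V where echo range turns from falling to rising.

This sphere is bolted to a shaft that has no slack and cannot turn. Its first acceleration is real movement away from the porpoise, and range reverses within 5 ms. That gap is smaller than the roughly 10 ms precision of picking an apex by hand, and far smaller than an analysis bin. Proceed as usual.

1. Mark the first acceleration transient that rises clearly above the resting noise in each trial. Transfer that time to the audio record and call it zero.

2. Bandpass the audio at 100–250 kHz, detect the outgoing clicks, and note where each buzz starts. Calculate the inter-click intervals and the change from each interval to the next.

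3. Divide the 500 ms on either side of zero into 50 ms bins. In each bin, calculate the proportion of changes that are positive.

4. Establish the chance level with 1,000 random pairings of trials. For each pair, take the delay between buzz start and zero from one trial, impose it on the other's buzz, and recalculate the proportions.

5. Report the first bin after zero that exceeds chance as the latency, and state the bin width.

6. Describe stimulus strength by removing gravity and taking root-mean-square acceleration over the 500 ms after onset. Stronger movements tend to bring large responses sooner, so present the result as applying to abrupt, fast escapes.

No offset should be subtracted from these latencies.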